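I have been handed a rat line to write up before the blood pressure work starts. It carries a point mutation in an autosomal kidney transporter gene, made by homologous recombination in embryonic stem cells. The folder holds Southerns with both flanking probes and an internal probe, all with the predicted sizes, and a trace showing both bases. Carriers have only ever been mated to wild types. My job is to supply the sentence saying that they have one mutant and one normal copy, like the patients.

Each band arises from DNA between two nearby restriction sites, pooled from both chromosomes. If targeting duplicated a stretch extending past those sites, one chromosome could give both the targeted and normal bands. I expect a normal band from the other chromosome anyway, so the sizes would look right and the trace would still be mixed. I don't know how often this happens, but I can check this line.

I need to count copies, and Sanger peak heights are too rough. I'll run digital PCR on carriers and wild-type littermates, using a target beside the mutation that both versions share and an unlinked reference. Copy number is 2 × (target/reference in the carrier) ÷ (target/reference in wild type). Two supports replacement, whereas three suggests a retained copy.

I'll also intercross carriers, since clean homozygotes must lose the normal band. If none seem to appear, I'll check dosage before blaming lethality, because homozygotes with a duplication resemble heterozygotes. Anything abnormal goes for genome sequencing.

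For now I'll write only that the mutation is present and the fragments are consistent with correct targeting.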